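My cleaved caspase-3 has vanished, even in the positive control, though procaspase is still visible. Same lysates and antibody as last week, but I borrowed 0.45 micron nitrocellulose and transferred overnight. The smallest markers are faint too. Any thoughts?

The cleaved caspase-3 most likely went through the membrane. The fragments are only 17 and 19 kDa, and 0.45 µm nitrocellulose holds small proteins poorly during a long transfer. That would also explain the faint small markers and the survival of the larger procaspase.

Rerun the lysates on a 15% or gradient gel and use 0.2 µm membrane, ideally PVDF wetted in methanol. Transfer cold at 100 V for 45 to 60 minutes in Tris-glycine buffer with 20% methanol and no SDS. Last week's membrane and settings are also fine if you can get them. Before blocking, check with Ponceau that there is protein around 15 to 20 kDa.

If you are stuck with the borrowed membrane, cut the transfer to 30 to 45 minutes and put a second sheet behind the first. Small markers on that sheet confirm that protein is passing through, and you can probe both. Letting the nitrocellulose dry before blocking also helps retention. Reprobing the overnight blot is unlikely to rescue it.

Should the small markers come back but the positive control stay blank, make a fresh antibody dilution, incubate overnight at 4 °C and use a new aliquot of control lysate.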